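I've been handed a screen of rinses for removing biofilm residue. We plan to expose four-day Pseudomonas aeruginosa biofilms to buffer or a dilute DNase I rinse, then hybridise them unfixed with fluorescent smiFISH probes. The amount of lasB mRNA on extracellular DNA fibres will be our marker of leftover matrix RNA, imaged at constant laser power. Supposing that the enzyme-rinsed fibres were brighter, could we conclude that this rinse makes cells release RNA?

One of these treatments alters the material that holds my target. A probe counts only what it can get at, so groups with different amounts of covering will seem to contain different amounts of target. I remember that the serum protein C1r can be almost invisible to certain antibodies until its complex is broken up, probably because its partners were in the way. The signal rises with no protein added.

My covering is the fibre DNA, which shields matrix mRNA from probes. The buffer group will read falsely low, while mild DNase can raise the signal severalfold merely by exposing RNA already there. I could blame the rinse for a release that never happened.

Even the buffer group needs partial digestion before it tells me anything. I'll titrate RNase-free DNase I at 0, 0.02, 0.05 and 0.1 mg/mL for 30 minutes at 37°C before hybridisation, expecting labelled, visible fibres at 0.05–0.1. I'll take the lowest dose that gives clear signal on continuous fibres, and compare only samples with identical total digestion. The enzyme rinse adds digestion of its own, so I'll leave it out of any ranking by probe brightness.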